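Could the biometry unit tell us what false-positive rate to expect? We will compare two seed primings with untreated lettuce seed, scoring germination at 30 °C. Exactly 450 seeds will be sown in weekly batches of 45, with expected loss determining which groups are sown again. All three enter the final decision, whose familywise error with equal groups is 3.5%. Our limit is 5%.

Reply: Your groups can stop growing because of their own results, yet still be judged. In patient trials run this way, false positives rise, probably because a fluke that looks decisive attracts no further data to correct it. Here, fifteen untreated seeds that germinate poorly could become the lasting baseline, making useless primings look helpful. I suspect you will exceed 3.5%, and possibly 5%, despite the fixed total and unchanged decision.

To settle it, simulate the whole sowing schedule with identical germination in all groups. If familywise error exceeds 5%, add 45 seeds at a time to the first stage, keeping 450 overall, until it meets the limit. Check power next. Leave any early-stopping threshold until that first stage is fixed, and confirm the final design on fresh simulations.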